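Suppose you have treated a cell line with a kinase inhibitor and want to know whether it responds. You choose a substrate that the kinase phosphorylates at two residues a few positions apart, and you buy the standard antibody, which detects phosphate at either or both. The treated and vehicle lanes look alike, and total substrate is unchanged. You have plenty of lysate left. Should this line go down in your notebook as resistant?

You cannot tell yet. A molecule that loses one of its two phosphates still binds that antibody, so the double form can fall while the single form rises and keeps your band steady. Separate them by mass. Digest the lysates, keeping the epitope and both sites on one peptide, and add equal amounts of heavy isotope-labelled standards for each form. Capture with the same antibody and run mass spectrometry. For each form, divide the treated endogenous/standard ratio by the control ratio, then correct for total substrate. Judge the two results separately.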